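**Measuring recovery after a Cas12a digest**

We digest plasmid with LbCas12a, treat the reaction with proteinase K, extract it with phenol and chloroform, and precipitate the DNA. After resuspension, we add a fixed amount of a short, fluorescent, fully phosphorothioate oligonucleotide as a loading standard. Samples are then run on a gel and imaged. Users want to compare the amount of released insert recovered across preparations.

Use the standard as supplied and normalize in the usual way.

1. Add the standard after cleanup, as written. Phosphorothioate and 2′-O-methyl strands can be cut when they share a tube with activated LbCas12a, and surviving that exposure calls for locked nucleic acid at every position. Here the enzyme is destroyed and removed before the standard arrives, so no change of chemistry is needed.
2. Resuspend every preparation in the same volume and add the same amount of standard, so that its band reflects loading.
3. Image below saturation and subtract local background, because ratios require signals proportional to the amount present.
4. Divide each insert intensity by the standard intensity in its lane. Compare these ratios across preparations, since the division corrects for unequal loading.
5. Include the routine lane of standard alone, which identifies its band.

If a future protocol exposes the standard to active enzyme, check its survival on a denaturing gel, as reports on these protective chemistries are mixed.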